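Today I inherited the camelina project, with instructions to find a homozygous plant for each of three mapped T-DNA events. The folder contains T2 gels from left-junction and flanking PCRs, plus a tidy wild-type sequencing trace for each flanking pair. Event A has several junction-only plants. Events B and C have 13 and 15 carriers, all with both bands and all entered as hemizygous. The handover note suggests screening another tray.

I should expect a third of the carriers to be homozygous. Using (2/3)^n, the chances of getting none are about 0.5% for B and 0.2% for C, so bad luck is a poor explanation.

Camelina is hexaploid, and those traces only tell me what amplifies when the perfect template is available. In a homozygote that template is too long, and a homeolog could supply an identical-looking band. Another tray would repeat the mistake.

My first job is therefore to sequence the flanking bands from the B and C carriers themselves. I will align the three subgenomes, use the junction sequence to establish which holds each insertion, and read the diagnostic positions.

Plants showing only homeolog bases are probably homozygous. In that case I will design primers with more discriminating 3' ends, check that only the suspected homozygotes lose the band, and keep one as a control.

If a whole family reads as the true target, I will suspect the event itself, try its right junction, and favor another event. A lethal rearrangement would remain only a guess.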